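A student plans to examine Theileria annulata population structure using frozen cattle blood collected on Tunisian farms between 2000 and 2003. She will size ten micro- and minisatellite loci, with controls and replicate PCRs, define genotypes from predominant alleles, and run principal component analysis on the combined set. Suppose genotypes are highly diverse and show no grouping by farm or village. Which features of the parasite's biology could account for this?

I start with the life cycle. Theileria annulata is haploid in cattle but goes through a sexual stage in its Hyalomma tick vector. Cattle in endemic areas are bitten repeatedly and become long-term carriers of several genotypes, so a feeding tick often takes up a mixture that can cross. Meiosis then reshuffles the loci, continually breaking up any combination that might have marked a farm.

I wonder whether pooling 2000 to 2003 could blur real geographical groups. For that, allele frequencies would have to shift between seasons by about as much as they differ between places. But the main Tunisian vector has roughly one generation a year, and carriers preserve parasites across seasons. A few rounds of transmission in a large population should cause little drift, so I doubt this matters. Colouring the plot by year would be an easy check.

I also wonder about calling predominant alleles in mixed infections, since this can assemble a genotype that no single parasite carries. That could inflate the number of unique combinations and weaken apparent linkage. Yet the alleles still come from that animal, so farms with substantially different allele pools should still separate. It limits claims about exact haplotypes much more than it threatens the broad pattern.

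I would therefore read the result as a large, freely recombining population with substantial gene flow. Frequent mixed infections and obligatory sex in the tick generate new genotypes, while persistent carriage and intense transmission maintain many alleles and limit drift. The high mutation rates of the repeat loci add further variety. Movement of carrier cattle, sometimes with attached ticks, spreads those alleles among farms and villages. Most variation should consequently lie within sites, although weak differentiation could remain below what principal component analysis reveals.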